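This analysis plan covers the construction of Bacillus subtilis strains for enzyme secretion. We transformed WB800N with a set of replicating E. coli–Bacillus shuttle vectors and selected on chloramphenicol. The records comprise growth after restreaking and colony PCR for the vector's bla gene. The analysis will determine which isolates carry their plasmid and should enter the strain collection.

Both positive readings can arise without free plasmid. The WB800N chromosome holds pBR322-derived DNA comprising bla, the ColE1 origin, partial tetA and neo-disrupted cat. It supplies PCR template and lets vectors confer resistance by recombining there. We will therefore classify isolates by miniprep after lysozyme treatment, running uncut and digested samples alongside the original vector and a preparation from untransformed cells. Acceptance requires free plasmid and every predicted fragment, with neither seen in the host. Because the integration rate is unknown, each isolate will be tested. Any rebuilding will use the remnant-free host KO7.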